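Ions a thousandth of a dalton apart can merge even in a high-resolution spectrum of dissolved organic matter. A peak assigned to a sulfur compound may then include phosphorus or halogen compounds, so the mixture seems less diverse than it is.

In engineered leaves, a native compound emerges from a chromatography column with the drug precursor taxadiene and shares its main ions. Boosting that compound mimics a better yield in every replicate. Both measurements pool different substances under one name, and repetition cannot separate them.

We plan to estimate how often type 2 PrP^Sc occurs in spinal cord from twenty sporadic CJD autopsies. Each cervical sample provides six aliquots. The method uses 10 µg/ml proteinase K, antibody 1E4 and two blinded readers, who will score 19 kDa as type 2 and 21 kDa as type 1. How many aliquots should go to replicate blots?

Replicates would again repeat a call made from one coordinate.

| Reading | Assigned to | Possible other source |
|---|---|---|
| Mass peak | Sulfur compound | Phosphorus or halogen ions |
| Column peak | Taxadiene | Native compound |
| 19 kDa band | Type 2 | Type 1 or protease-sensitive abnormal PrP |

The last row rests on limited evidence from brain probed with 1E4 after 5–10 µg/ml enzyme. If cord behaves similarly, replicates could agree perfectly while inflating the frequency of type 2.

Mild digestion can make the fragment appear smaller, so no number of these blots establishes a type. Spend the six aliquots on 0, 5, 10, 25, 50 and 100 µg/ml, for one hour at 37 °C, splitting each between 1E4 and 3F4 blots. Include both brain types and non-CJD cord. Score only bands persisting above 25 µg/ml, at doses where those controls read correctly, and list samples whose signal vanishes as untyped.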